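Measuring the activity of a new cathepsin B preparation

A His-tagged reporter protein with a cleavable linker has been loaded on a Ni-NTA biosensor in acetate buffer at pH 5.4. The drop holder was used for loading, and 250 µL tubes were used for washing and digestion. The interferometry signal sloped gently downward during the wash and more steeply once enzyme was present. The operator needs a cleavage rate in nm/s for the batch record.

Part of that slope is intact reporter leaving the nickel, because acid weakens His-tag binding. Longer tube washes only lose more substrate, whereas net loss essentially stops in a drop.

Repeat the run with a 60-second tube wash, followed by 30 seconds in a fresh 4 µL buffer drop. Expect a level baseline once the transfer shift settles. Swap in 4 µL of enzyme and measure the linear decline from about 2 to 10 seconds, subtracting any drop blank rate. Support for this comes from few conditions, so check that your own blank stays flat.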